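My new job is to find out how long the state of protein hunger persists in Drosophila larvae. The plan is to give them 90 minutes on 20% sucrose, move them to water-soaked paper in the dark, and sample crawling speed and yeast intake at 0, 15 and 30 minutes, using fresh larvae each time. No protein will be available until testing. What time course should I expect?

The transfer is meant to continue one deprivation, but it changes the surroundings in other ways. If a pretreatment has created two deficits and the waiting conditions repair one, any behaviour tied to that deficit will fade, and it will look as though the other has worn off.

My concentrated sugar probably leaves the larvae short of water, and the wet paper lets them replace it. I could easily mistake rehydration for a short-lived hunger signal.

Larvae coming off this sucrose treatment drink around twice as much as fed ones, and 15 minutes on water restores roughly normal crawling despite the continued lack of protein. So I expect high speed at first and near-fed speed at 15 minutes. I am less sure about 30, since fasting itself eventually speeds larvae up. Yeast appetite should persist, but it cannot tell me what drove the early speed.

I will keep the curves separate and test the rescue of each. For speed, I will compare the water group with fed larvae and larvae left on sucrose at every time point. For appetite, I will include complete food with 20% sucrose, where yeast intake should stay normal.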